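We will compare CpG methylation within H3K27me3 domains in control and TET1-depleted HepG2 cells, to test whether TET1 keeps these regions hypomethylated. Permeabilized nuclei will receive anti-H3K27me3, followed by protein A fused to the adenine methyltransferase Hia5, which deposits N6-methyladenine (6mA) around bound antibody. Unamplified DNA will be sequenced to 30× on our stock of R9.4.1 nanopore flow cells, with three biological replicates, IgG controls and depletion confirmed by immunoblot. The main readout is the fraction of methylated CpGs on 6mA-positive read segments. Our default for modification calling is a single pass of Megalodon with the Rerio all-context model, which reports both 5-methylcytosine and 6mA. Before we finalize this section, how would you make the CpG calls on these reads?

I need CpG calls that are equally accurate in control and TET1-depleted cells, specifically on segments carrying 6mA. Three replicates at 30× should support a fraction pooled across domains, and unamplified DNA retains both marks. IgG tells me about untargeted labelling, but little about CpG accuracy in heavily labelled DNA.

That accuracy is less certain than it first looks. An R9.4.1 pore senses roughly five or six bases at once, so a methylated adenine beside a CpG alters the same current used to call the cytosine. A model that reports both marks doesn't necessarily separate them when they occur together, and I have no evidence that this one does. By selecting 6mA-positive segments, I concentrate the analysis exactly where it could fail.

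Would the error cancel between conditions? Only if labelling and error rates matched. TET1 depletion could change H3K27me3 or accessibility, and therefore 6mA density, creating an apparent CpG difference. Even with matched labelling, miscalls could compress a real difference or distort how hypomethylated the domains look. Interference could also run the other way, with 5mC producing false 6mA calls and affecting which segments I select. Replicates would reproduce all of this.

TET1 loss may also lower 5-hydroxymethylcytosine, which this model doesn't distinguish. I expect it to be scarce relative to 5mC in a cultured cancer line, so it mainly limits how precisely I name the modification.

Could I just drop CpGs near called 6mA? That relies on the calls in doubt and removes different sites in each condition. Dropping CpGs near any adenine in the sequence avoids both problems, but discards most sites and favours GC-rich ones. I would rather teach the caller the combined signals, which requires DNA of known status: amplified genomic DNA left unmethylated or fully methylated with M.SssI, each with and without Hia5 treatment.

So I would replace the default single pass with CpG calls from a model trained on those four standards, explicitly covering neighbouring 6mA and 5mC. Before comparing conditions, I would use held-out standard reads to confirm that CpG errors stay well below the effect of interest across our 6mA densities, and that CpG methylation doesn't change which segments count as 6mA-positive.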